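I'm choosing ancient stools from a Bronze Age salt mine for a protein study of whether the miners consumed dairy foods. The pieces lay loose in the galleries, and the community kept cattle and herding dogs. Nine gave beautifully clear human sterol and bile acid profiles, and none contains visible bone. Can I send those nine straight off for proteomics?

Shotgun sequence DNA from inside all nine first. Human lipids and an ordinary appearance cannot exclude a dog, which may also have been given milk. Compare dog and human read counts against blanks, sediment and securely attributed stools, as no validated cutoff exists. Check for short fragments and terminal C-to-T damage, and consider contamination or eaten dog meat. Credit dairy to the miners only where authenticated DNA supports the lipids. Report dog-dominated pieces as conflicting and possibly canine, and exclude them. Evidence on how often this happens is thin, so each piece needs its own test.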